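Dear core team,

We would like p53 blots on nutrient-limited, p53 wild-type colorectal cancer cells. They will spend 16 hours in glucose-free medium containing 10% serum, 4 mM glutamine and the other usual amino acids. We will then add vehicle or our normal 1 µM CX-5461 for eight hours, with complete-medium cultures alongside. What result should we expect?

Dear colleagues,

Reusing a familiar test strength in altered cells can conceal a response that has only weakened. In worms, a partly protective mutation can look inert at the original screening temperature, yet save embryos half a degree lower.

For that to happen here, your medium would have to push the required dose above 1 µM. Glutamine withdrawal can do so, for reasons unknown. Pre-rRNA then fails to fall and p53 stays flat despite ongoing synthesis of its activators uL5 and uL18, so one titrates to about 10 µM before proposing a downstream defect.

Your medium, however, keeps its glutamine, other amino acids and serum, and removing glucose alone does not reproduce that suppression. Expect p53 to rise above vehicle in both media. Go ahead at 1 µM, and send us the eight-hour lysates.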